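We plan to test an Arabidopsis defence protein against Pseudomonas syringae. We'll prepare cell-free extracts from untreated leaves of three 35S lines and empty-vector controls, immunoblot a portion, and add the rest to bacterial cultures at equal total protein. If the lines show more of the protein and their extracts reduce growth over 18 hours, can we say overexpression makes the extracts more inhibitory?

You measure expression before a challenge and the outcome afterwards, which can mislead when the challenge changes what the tissue makes. In leaves infiltrated with Pseudomonas, 35S output may move either way or not at all, and the native gene may catch up. Labs' results are mixed, so those experiments need checking in the infected leaf.

That problem requires living plant cells responding to bacteria. Your bacteria meet only an extract, made after gene expression has ended, and your blot describes the very material you add.

So yes, that result would support your statement about the extracts. Run the blot and growth assay as planned, and report them together.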